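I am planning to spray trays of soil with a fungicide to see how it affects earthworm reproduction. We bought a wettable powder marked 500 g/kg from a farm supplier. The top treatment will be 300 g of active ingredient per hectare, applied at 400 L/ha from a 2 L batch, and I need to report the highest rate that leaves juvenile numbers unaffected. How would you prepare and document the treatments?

The strength printed on a pesticide bag is nominal, and the real figure can lie a quarter or more to either side. If your bag is weak, every tray is underdosed and your no-effect rate comes out too high, even with a perfect sprayer. How often this happens is poorly documented, so find out for your bag.

Start by sending three representative scoops for a validated chromatographic assay with a certified standard. Ask for recovery figures and check that the replicates agree.

For your top treatment, the grams of powder needed are 1000 × 300 × 2 ÷ (400 × C), with C the measured g/kg. That comes to 3.00 g if the label is right, but 3.53 g if C is 425.

Powders settle, so take a sample of each stirred suspension while filling the sprayer and have that analysed too. Weigh freshly sprayed discs at the start, middle and end of the run, where 4 µL/cm² corresponds to 400 L/ha. Report each treatment in g/ha as analysed g/L multiplied by measured L/ha.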